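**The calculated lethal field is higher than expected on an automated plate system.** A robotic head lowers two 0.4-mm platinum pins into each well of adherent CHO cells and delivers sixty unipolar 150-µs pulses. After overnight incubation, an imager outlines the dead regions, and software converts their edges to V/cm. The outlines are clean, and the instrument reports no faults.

Fit a wider cathode, starting at 1.2 mm, and schedule staining 2–4 hours after pulsing. Thin cathodes can accumulate insulating bubbles at this pulse length, causing field errors that the software cannot predict. Overnight cell loss and repopulation can also contract the outline and push the estimate upward.

Update the modeled geometry. Read the border at the thin anode, perpendicular to the pin pair, and multiply its field per volt by the applied voltage. These fixes have a mixed record across laboratories, so observe your strongest train for gas and run a staining time course.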